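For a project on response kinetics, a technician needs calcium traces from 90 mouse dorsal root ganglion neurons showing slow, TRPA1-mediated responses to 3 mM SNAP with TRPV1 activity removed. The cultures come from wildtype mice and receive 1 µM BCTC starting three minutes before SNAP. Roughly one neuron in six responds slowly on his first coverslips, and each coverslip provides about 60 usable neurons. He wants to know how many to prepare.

**1. Is there a reason to expect the slow responses to disappear?**

There is none here. That concern arises when TRPV1 is genetically deleted, which can leave TRPA1 almost unresponsive to SNAP even though mustard oil still works. Ongoing TRPV1 activity may help maintain its partner. Evidence for that effect is sparse, laboratories report mixed results, and lidocaine and hemin responses do not collapse in the same way, so anyone using knockouts should pilot their own agonist. These neurons are wildtype, however, and have working TRPV1 until minutes before the stimulus. Acute blockade largely spares the slow response, and his estimate already comes from the conditions he will use.

**2. How many coverslips does he need?**

The ordinary calculation applies. The number of cells is the desired responder count divided by the response rate, so 90 divided by one sixth gives 540 neurons. At 60 per coverslip, he needs about nine. That reaches the target only on average, so preparing twelve is sensible. He should spread them across cultures from several mice and update the rate as he goes.

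**3. How should he collect and score the traces?**

He should record a baseline, start BCTC as planned, and keep it present through five minutes of SNAP. He then plots a histogram of fold changes and places the cutoff in the first trough beyond the background peak. Cells that cross it with an onset later than about one minute count as slow, provided that his own latencies support that boundary. He should report their amplitudes along with their frequency.

Vehicle controls will show whether BCTC removes the fast component, and adding 100 µM AP-18 three minutes before SNAP on separate coverslips will check that the slow component uses TRPA1. ATP can serve as a final viability control. He can then analyze the kinetics as planned, with no need for sensitization.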